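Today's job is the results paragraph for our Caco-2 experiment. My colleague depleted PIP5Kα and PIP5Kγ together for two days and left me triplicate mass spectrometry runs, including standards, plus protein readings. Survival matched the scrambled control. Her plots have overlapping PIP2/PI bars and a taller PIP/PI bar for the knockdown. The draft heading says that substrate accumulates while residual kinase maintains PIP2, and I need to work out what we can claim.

Every ratio here rises if PI falls, and depleting both isoforms can lower PI without killing cells. Our bars could therefore mean less PIP2 and unchanged PIP.

That effect is poorly characterized, so I will compare standard-corrected PI across identically seeded cultures, with protein indicating input. The heading needs a confidence interval excluding any PI shift that would change it. Otherwise I will use standard-corrected lipids per protein, though triplicates may well miss a 20% loss. If they cannot decide, I will write "undetermined" and request a half-hour inhibitor dose series, measuring PI there too.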